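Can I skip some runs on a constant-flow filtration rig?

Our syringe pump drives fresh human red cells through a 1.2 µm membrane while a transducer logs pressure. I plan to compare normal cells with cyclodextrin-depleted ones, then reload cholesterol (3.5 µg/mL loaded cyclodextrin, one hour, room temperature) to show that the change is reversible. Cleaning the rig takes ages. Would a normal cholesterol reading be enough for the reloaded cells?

No, those are the cells you most need to run. After 30 minutes in 0.9 mM methyl-β-cyclodextrin, your reloading step brings total cholesterol all the way back, but the cholesterol-rich domains at the rim stay absent and the cells filter about as badly as depleted ones. Your pump pushes them through pores of that same size, so expect the pressure to stay high.

Make four tubes from each draw: untreated, depleted, reloaded, and a control given cyclodextrin and cholesterol balanced to leave content unchanged. Assay cholesterol in each. Run each at the same hematocrit and flow rate on a new membrane, and divide the pressure at a fixed time by that membrane's buffer-only pressure.

If the balanced control reads high, look at your reagent or handling. If it reads normally but the reloaded cells stay high, write that content was restored and filterability was not, and try another reloading dose or time without ruling cholesterol out. Use the word "reversible" only once pressure and content are both back at untreated values.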